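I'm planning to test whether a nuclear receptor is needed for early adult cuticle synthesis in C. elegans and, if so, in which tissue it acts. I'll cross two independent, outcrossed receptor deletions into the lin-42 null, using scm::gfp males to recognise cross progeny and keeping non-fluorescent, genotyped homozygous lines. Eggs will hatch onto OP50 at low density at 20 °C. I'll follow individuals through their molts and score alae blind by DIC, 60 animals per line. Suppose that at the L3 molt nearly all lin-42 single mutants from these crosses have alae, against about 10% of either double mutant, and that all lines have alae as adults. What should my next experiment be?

A fall from nearly all animals to about 10% is far beyond sampling noise with 60 per line. Since every line makes adult alae, the doubles can build the structure, and what they have largely lost is its early production.

The males contributed a whole genome along with their marker, so a background modifier is conceivable. However, your single mutants came through the same crosses and kept the phenotype, and two independent deletions agree. Keeping non-fluorescent lines also removes the reporter array as a cause.

Food and crowding are developmental signals, and passage through dauer can suppress precocious phenotypes. Your animals hatch onto food at low density and 20 °C, though, and you follow them individually, so that detour should have been evident. Counting molts likewise deals with slow growth, while blind scoring limits bias over faint alae. I see no reason to delay the tissue question.

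Seam cells make the alae, so they are the leading candidate, with the surrounding hyp7 syncytium next. The tools for separating them need some thought. Roller markers alter the cuticle you are scoring, and multicopy arrays bring mosaicism and excess receptor, so single-copy insertions without a roller marker suit this best. Seam daughters also fuse with hyp7 and could carry receptor into it, which makes seam rescue hard to interpret without a hyp7 comparison.

Your next experiment should be tissue-specific rescue in one double mutant, expressing fluorescently tagged receptor from a seam promoter and, separately, a hyp7 promoter. Score L3-molt alae as before, alongside the untransformed double. Include a native-promoter version to show that the tagged protein works, and check where each construct is expressed during L3. Restored early alae with the seam construct alone would indicate that receptor in the seam lineage is sufficient. I am quite confident that the receptor promotes the precocious phenotype, and only moderately confident that the seam will be where it acts.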